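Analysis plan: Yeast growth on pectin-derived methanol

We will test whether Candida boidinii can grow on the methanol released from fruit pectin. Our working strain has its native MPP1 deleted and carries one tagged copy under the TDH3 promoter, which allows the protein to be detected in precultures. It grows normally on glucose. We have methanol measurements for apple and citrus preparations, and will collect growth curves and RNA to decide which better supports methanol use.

We will validate the strain before comparing preparations. Methanol strongly induces native MPP1, and one TDH3-driven copy supplies too little activator, so we expect no growth on methanol regardless of its source. Strains with one, two, and three verified copies will be compared with a native-promoter complement in defined methanol medium. We will measure induced MPP1 and target transcripts, then follow growth and formaldehyde for several days. Even three copies may give only slow growth. Because extra copies need not restore responsiveness to methanol concentration, the preparations will be ranked using the native-promoter strain.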